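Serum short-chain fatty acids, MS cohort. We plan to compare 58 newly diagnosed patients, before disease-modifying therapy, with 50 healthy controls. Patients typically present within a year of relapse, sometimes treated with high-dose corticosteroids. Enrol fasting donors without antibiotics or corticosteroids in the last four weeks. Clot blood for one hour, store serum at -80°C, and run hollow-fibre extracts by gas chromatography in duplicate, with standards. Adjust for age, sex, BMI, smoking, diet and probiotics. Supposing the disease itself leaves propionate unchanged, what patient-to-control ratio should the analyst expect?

If I follow a propionate molecule, I start in the colon, where bacteria made it within the last few hours. It crosses the gut wall and will most likely be taken up by the liver on its first pass. If it escapes, it circulates for only minutes. Fasting serum therefore reflects current fermentation and clearance, with no stored pool dating from the relapse.

Could earlier corticosteroids still shape that journey? Methylprednisolone has a half-life of a few hours, and its metabolic effects generally fade over days, so the molecule meets a liver long free of the drug. A lasting change in gut bacteria is possible, but only some patients were treated, many of them months ago. If roughly a fifth retained a 20% shift, the group mean would move about 4%. Moving it by 20% would require something like a persistent halving in 40% of patients, which seems unlikely after a short course.

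After the draw, my molecule spends an hour beside living blood cells, which have little capacity to consume it compared with the liver. At serum pH it is almost entirely ionised, so it does not evaporate, and at -80°C metabolism stops. It becomes volatile on acidification for extraction, but patient and control samples undergo the same treatment, so proportional losses cancel.

I would expect an adjusted patient-to-control ratio of about 1.0. Assuming between-person variation of roughly 50%, sampling alone could put the observed value between about 0.8 and 1.2. The four-week exclusion is reasonable as planned.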